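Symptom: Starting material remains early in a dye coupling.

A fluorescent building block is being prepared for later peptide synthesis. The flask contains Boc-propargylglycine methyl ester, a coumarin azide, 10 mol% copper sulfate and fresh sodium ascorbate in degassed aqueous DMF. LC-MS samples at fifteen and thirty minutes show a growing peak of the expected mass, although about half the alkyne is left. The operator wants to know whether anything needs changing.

Most people would simply keep stirring and sample again, and that is correct here. Leave the flask under inert gas and repeat the LC-MS at two hours. Warm it if progress is slow. When the alkyne is consumed, verify that the product peak has both the summed mass and the dye's absorbance, then purify normally. If conversion levels off, look for an air leak and replenish the ascorbate.

Waiting is a poor choice when a metal-binding peptide gives no product. Such a molecule may lock up copper among its hydroxyls and amides despite having Boc on every amine, and it warrants a ligand such as 2,2′-bipyridine from the first run. Findings on that point are sparse and inconsistent, so test it when it arises by seeing whether the peptide inhibits a simple alkyne's coupling.

This flask holds a single protected amino acid with no comparable array of donor groups. Product is also accumulating, which shows that the catalyst is working. The recipe needs no change.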